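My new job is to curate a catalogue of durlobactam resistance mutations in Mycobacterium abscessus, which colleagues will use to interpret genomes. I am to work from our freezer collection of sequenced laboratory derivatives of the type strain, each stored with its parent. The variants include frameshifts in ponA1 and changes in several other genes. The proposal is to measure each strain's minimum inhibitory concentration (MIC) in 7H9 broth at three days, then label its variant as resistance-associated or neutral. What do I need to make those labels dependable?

The label that worries me is "neutral", since few people will revisit it. In this background, losing the penicillin-binding protein PonA1 raises the durlobactam MIC more than sixteenfold on 7H10 agar at five days. In 7H9 broth at three days it doubles at most, which is ordinary assay variation. Some mutants with intact ponA1 also slip through, rising four- to eightfold on agar but only twofold in broth. The proposal would file real resistance mutations as harmless.

Perhaps growth on a surface changes the cells or limits drug diffusion, though the medium or the extra two days could be responsible instead. I can choose the assay without settling that.

First, I'll prepare 7H10 agar in 48-well plates, with twofold durlobactam steps from about 1 to at least 128 mg/L and drug-free wells to confirm growth.

Second, I'll adjust cultures to an OD600 of 0.05 and spot 15 µL per well, running every derivative beside its parent and the type strain.

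Third, I'll incubate for five days, with 37 °C as a sensible temperature, and record the lowest concentration that prevents visible growth. I expect about 8 mg/L for the type strain, 32 to 64 mg/L for moderate resistance and over 128 mg/L for PonA1 loss.

Fourth, I'll divide each MIC by the parent's and repeat the test. A reproducible ratio of four or more seems a fair working cutoff for the catalogue, though it is no clinical breakpoint.

Finally, I'll match the results to the genomes. A strain with intact ponA1 can still be resistant, and one carrying several changes won't tell me which is responsible. Every entry will state the medium and reading day, without any prediction about treatment.

I'll amend the proposal so that the whole collection goes onto agar and no variant is called neutral on broth evidence alone.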